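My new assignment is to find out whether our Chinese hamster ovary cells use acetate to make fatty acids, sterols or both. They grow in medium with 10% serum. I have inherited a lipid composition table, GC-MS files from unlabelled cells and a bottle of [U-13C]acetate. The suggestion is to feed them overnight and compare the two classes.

Before starting, I need to know whether I could see synthesis if it occurred. These cells import lipids, so a large pool needn't receive much acetate. It does, however, dilute whatever arrives. In serum-grown procyclic trypanosomes, fatty acids and sterols receive similar amounts, yet overnight 13C shows only in the endogenous sterols. The larger fatty acid pool is the likely reason. That evidence is from one strain, with dilution untested, so I must check my own cells.

First, I'll divide plausible tracer carbon incorporation by each pool's total carbon. The numerator must come from an independent estimate or pilot, because scaling it to pool size would assume the answer. If the ratio approaches the scatter in my unlabelled files, I'll use 14C, which has negligible natural background.

Next, in our radioisotope area, I'll label for 16 hours with 4 mM acetate and 10 µCi of [1-14C]acetate per 5 ml, at a density these cells tolerate. I'll keep glucose, threonine and leucine constant, count the cells and measure the radioactivity of a medium sample.

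Then I'll wash the cells, extract their lipids and heat the extract in methanol and sulfuric acid (40:1) at 80°C for an hour. Thin-layer chromatography will separate methyl esters from sterols for counting.

For each band, I'll divide dpm by the medium's dpm per nmol of total acetate, then by hours and cell number. That gives retained label, leaving out other precursors and carbon lost along the way.

Finally, I'll inspect each sterol in parallel 13C cultures. Hamster cells make cholesterol, so I can't use it as a negative control. If fatty acids look flat, I'll write "below detection", convert the detection limit into an upper bound using pool carbon, and see whether the radiolabel result fits beneath it.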